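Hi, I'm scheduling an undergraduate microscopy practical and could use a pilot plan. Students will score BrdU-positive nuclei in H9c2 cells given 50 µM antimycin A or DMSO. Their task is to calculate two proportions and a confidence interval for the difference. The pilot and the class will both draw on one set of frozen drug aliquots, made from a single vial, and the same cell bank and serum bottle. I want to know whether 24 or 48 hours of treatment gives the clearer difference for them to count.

An ordinary time-course pilot will answer this. Antimycin A lots matter when someone treats arrest from one vial as evidence about complex III, or expects another purchase to behave the same way, because at 50 µM some lots arrest H9c2 cells and others largely do not. Your class will use the very material that you pilot, and the exercise makes no claim about mechanism. Whatever those aliquots do, and for whatever reason, that is the effect you need to measure.

Seed 5 × 10^4 cells per well on coverslips in 12-well plates. The next day, treat four wells with antimycin A and four with matched DMSO for each time point. Add 10 µM BrdU for the last 30 minutes, fix the cells, and stain for BrdU with a DAPI counterstain. Score the same number of nuclei per coverslip that a student would, and calculate the difference in labelled fraction at each time.

Choose the time with the larger difference relative to its scatter, and prepare the class slides from the remaining aliquots on that schedule.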